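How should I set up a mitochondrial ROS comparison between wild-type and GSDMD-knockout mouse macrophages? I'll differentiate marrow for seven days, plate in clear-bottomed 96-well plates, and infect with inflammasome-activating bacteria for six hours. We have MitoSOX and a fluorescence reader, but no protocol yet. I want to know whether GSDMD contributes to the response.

Best answer: Your genotypes differ in whether the cells stay fit to be measured. Whenever a condition takes away the signal, the affected group comes up short while the controls look fine. In zebrafish larvae, for instance, a biotin stain outlines normal livers but can miss diseased ones, probably because their cells lose specialised functions.

In your wells, wild-type cells will undergo pyroptosis, burst and cease contributing, while knockouts remain. That pulls wild-type readings down and can erase a real difference. Selecting cells that exclude a viability dye won't help, since it discards those with open GSDMD pores.

Use glycine, which blocks the bursting and lets those pores keep working. Prepare infected and uninfected wells of each genotype, with and without 5 mM glycine. Start it an hour before infection and maintain it through every medium change.

Before staining, assay supernatants for lactate dehydrogenase. With glycine, wild-type release should fall to about that of knockouts. SYTOX can't verify this, because it enters through the pores. Load 2 µM MitoSOX for 30 minutes at 37°C, wash gently and read at 510/580 nm. Subtract blanks, normalise to matching uninfected wells, and test across independent experiments whether glycine uncovers higher wild-type ROS.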